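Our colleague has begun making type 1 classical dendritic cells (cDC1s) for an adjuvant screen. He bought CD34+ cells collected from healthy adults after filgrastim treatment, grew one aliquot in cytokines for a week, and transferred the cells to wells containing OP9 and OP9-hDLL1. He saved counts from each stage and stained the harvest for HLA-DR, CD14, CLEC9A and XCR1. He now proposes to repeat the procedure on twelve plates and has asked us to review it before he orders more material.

His choice of culture is sound. The point that could have changed our verdict is the origin of the progenitors. When they come from adults who have had no mobilizing treatment, a cytokine-only stage may produce no growth, and OP9-based layers may yield little. Seeding straight onto three parts irradiated human bone marrow mesenchymal stromal cells to one part irradiated OP9-hDLL1 can then improve the live harvest around tenfold.

Filgrastim, however, is G-CSF, so his cells were mobilized. Expansion followed by mouse stroma is an established route for such material, and he has no reason to abandon it. We recommend that he proceed as follows.

1. Use the saved data to calculate live XCR1+CLEC9A+ cells per progenitor originally thawed. A broader definition would overstate the supply of fully marked cells, and CD141 would be an unreliable substitute because monocytic cells can carry it too.
2. Run a small repeat with the lot intended for the screen. Outcomes are inconsistent across laboratories, so he should verify expansion and differentiation himself. Sample several harvest days and measure the fraction recovered after sorting.
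3. Set the order size using progenitors needed = target cells ÷ (gated yield per progenitor × sorting recovery).
4. Thaw that number and repeat his week of expansion with the same cytokine concentrations, recording viable counts at both ends.
5. Lay down OP9 with OP9-hDLL1 in advance, then transfer the expanded cells at his existing density. Extra cells should go into extra wells.
6. Keep his differentiation medium and feeding schedule, and collect on the best day from the repeat.
7. Sort the cDC1-like population before adding adjuvants. Otherwise, a response from cDC2-like or monocytic neighbors could be assigned to the wrong cell.

With those routine checks, we approve the scale-up for research use.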